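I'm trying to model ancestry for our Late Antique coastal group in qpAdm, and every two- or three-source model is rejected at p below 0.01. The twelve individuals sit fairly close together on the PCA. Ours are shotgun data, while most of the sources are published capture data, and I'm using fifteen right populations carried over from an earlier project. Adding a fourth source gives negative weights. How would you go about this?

My first suspect is the mix of shotgun and capture data, followed by the inherited right set. I would stop adding sources, since negative weights suggest the fourth is not supplying what is missing.

- Test for technical bias with f4(shotgun, capture; right population, Mbuti), using a published group available in both forms. Values beyond about three standard errors point to a platform effect. Use shotgun sources where possible, or restrict to a published SNP set filtered for cross-platform compatibility. Call everything the same way, and try transversions alone to check for damage.
- Rebuild the right set with about eight to ten well-covered groups that distinguish your sources, avoiding any that received later gene flow from the target or sources. Confirm with qpWave that the sources remain distinguishable.
- Inspect the residuals of your best rejected model. If one right population drives the failure regardless of platform, it may signal missing ancestry, so try a related source. On a Mediterranean coast, North African and Levantine groups are obvious candidates.
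- Run the twelve individually, since a tight PCA cluster can hide an outlier or contamination, remembering that individuals pass more easily through lower power.

Avoid dropping right populations until something passes. If everything still fails, use more distal sources and report the best model as approximate, supported by f4 statistics.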